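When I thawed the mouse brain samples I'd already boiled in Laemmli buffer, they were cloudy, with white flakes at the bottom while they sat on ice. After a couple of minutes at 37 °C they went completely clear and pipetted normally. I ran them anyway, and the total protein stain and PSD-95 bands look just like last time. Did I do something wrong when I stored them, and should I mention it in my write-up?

You did nothing wrong. The flakes were almost certainly SDS, which comes out of solution in the cold and redissolves on warming. Clearing within minutes at 37 °C is typical of this, whereas aggregated protein would generally stay insoluble. Your unchanged total protein stain and PSD-95 bands support that, so you can use the data.

It doesn't need mentioning in the write-up. Just give the storage temperature and sample preparation in your methods as usual.

Next time, thaw them this way:

1. Warm the tubes at 37 °C for a few minutes until completely clear. There is usually no need to boil them again.
2. Vortex, then spin briefly to collect the liquid. Avoid spinning or pipetting while flakes remain, because protein can come down with the SDS and make loading uneven.
3. Keep them at room temperature while you load, since the flakes will return on ice.

Storage at −20 °C is fine for routine use, with −80 °C better for the long term. If you expect to run these samples many more times, aliquot them while they are clear to limit freezing and thawing.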